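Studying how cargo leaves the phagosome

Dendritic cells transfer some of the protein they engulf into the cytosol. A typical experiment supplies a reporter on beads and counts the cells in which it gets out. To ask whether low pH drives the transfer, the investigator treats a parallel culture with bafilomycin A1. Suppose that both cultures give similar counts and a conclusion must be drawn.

This result suggests at most that strong acidification is unnecessary. Even 0.5 µM bafilomycin can leave enough acidity for escape, although findings vary and each system needs checking. Track internalised pH-sensitive beads throughout the chase, comparing treated cells with their own starting signal as well as with vehicle. Then repeat the assay with an added arm kept in the lowest ammonium chloride concentration that prevents any rise. Claim independence, within assay sensitivity, only when escape survives both treatments with neutralisation verified. Inhibition by the base alone is merely suggestive, because it also alters trafficking.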